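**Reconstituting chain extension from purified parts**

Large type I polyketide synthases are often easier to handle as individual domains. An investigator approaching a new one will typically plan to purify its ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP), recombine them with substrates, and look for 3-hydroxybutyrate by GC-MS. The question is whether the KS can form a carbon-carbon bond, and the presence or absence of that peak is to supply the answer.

The peak arises through several events. ACP receives a malonyl group, KS is primed with an acetyl group, the two condense, and KR reduces the resulting acetoacetyl-ACP. Failure anywhere gives the same blank. With separated domains of the duck synthase ApPKS, the native ACP is loaded but yields no detectable product, whereas *Escherichia coli* ACP yields product. Any new enzyme sharing this behavior would be wrongly judged inactive, so test both carriers from the outset.

1. Equalize their concentrations of holo-ACP, which carries the phosphopantetheine arm.
2. Confirm loading and priming by radiolabeling or mass spectrometry. If either is missing, first try adding active AT, or preloading armless ACP with acyl-CoA and the transferase Sfp.
3. Combine 100 µM ACP, 5 µM KS or KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Supply AT where loading requires it. Include controls lacking KS and containing its inhibitor cerulenin.
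4. Leave 50 µL at room temperature for three hours.
5. Hydrolyze in 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract into ethyl acetate, dry, treat with methoxyamine and silylate. Compare with a standard by GC-MS.

Retain the native ACP whenever it works. If only the bacterial one works, exclude host enzymes by showing that a KS active-site cysteine-to-alanine mutant gives nothing. This establishes one condensation, though not the native rate or final product. If neither works, check that KR reduces each acetoacetyl-ACP, then suspect the KS fragment and try the intact synthase.

*A student may ask, "Do we actually know why the duck carrier fails?"*

The cause is unsettled. The detached carrier might contact KS poorly, or KR might fail to reduce product on it. Omit KR and seek native acetoacetyl-ACP by phosphopantetheine-ejection mass spectrometry, which resolves its 2 Da difference from malonyl-ACP. The intermediate is unstable, so its absence decides nothing, and you should continue with *E. coli* ACP. If it is present, assay the native carrier without KR.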